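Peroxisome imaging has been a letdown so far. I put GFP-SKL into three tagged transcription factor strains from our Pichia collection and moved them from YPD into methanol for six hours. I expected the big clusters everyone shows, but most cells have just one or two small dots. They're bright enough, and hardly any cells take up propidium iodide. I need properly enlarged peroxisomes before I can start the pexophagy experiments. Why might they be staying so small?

Most likely they are only partly induced, since six hours out of YPD includes a lag and the big clusters usually come from overnight cultures. Wash log-phase cells twice, resuspend at OD600 0.5 in YNB with 0.5% methanol and any required supplements, and shake hard in baffled flasks. Image at 6, 16 and 24 hours beside the untagged parent carrying GFP-SKL, tracking OD.

- If all enlarge, it was timing or glucose carryover.
- If only the parent responds, the tags probably impair the factors, especially Mxr1, Mit1 or Prm1. Tag the other end, or use the parent for pexophagy. If a strain's only Mit1 comes from one GAP-driven copy, restore the native promoter, since GAP can supply too little for full methanol induction.
- If none responds, check for a MutS background such as KM71, because alcohol oxidase supplies much of the organelle's bulk. Switch to Mut+, or induce with oleate for smaller but usable peroxisomes.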